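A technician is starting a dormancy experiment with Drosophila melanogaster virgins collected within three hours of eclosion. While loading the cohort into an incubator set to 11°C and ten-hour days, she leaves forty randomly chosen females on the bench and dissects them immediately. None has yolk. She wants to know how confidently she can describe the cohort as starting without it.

Each dissection samples the yolk frequency p at that moment. During cold exposure, p rises early, falls near week three and rebounds, so several dates are needed. These females were never chilled and represent only the start, so the ordinary binomial calculation applies.

One female lacks yolk with probability 1−p. Hence n independent females all lack it with probability (1−p)^n. Setting this to 0.05 gives the one-sided 95% upper limit, p = 1−0.05^(1/n), or about 7% for forty. She can report zero with that limit, as expected for immature ovaries.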